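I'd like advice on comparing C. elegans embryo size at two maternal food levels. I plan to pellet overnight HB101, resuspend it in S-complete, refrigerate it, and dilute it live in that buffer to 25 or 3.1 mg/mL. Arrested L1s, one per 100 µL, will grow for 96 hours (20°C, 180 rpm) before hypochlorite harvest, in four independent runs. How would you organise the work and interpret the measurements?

Your comparison depends on the two food levels staying distinct, and equal consumption would take proportionally more from the dilute culture. At one worm per 100 µL, however, each low-food animal has 0.31 mg of bacteria, roughly a few hundred million cells by wet weight. Even a generous estimate of several million eaten daily removes only around a tenth or less. S-complete also offers E. coli little usable carbon, so substantial growth is unlikely. Neither process should come close to closing an eightfold gap.

Equal time in culture also need not mean equal reproductive age. Low-food mothers may mature later, and embryo size can vary with maternal age. By 96 hours at 20°C, both groups should be gravid, so I would expect a modest offset. Younger mothers tend to produce smaller eggs, which would work against finding larger embryos at low food. It would mainly matter when interpreting a small decrease, so note when eggs first appear.

For each run, prepare both dilutions from one well-mixed bacterial stock of consistent storage age, and split one batch of arrested L1s between them. Use matching flasks and volumes with ample headspace. A 20 mL culture gives you about 200 mothers. Confirm that both groups are gravid, wash away the bacteria so that the heavier suspension does not consume more hypochlorite, and bleach them in parallel. Image embryos promptly in the same buffer without compression, recording length, width and projected area. The eggshell keeps outer dimensions essentially fixed during development.

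The plan is sound as it stands. Calculate the low-minus-high difference within each of the four runs, and interpret a consistent difference as an effect of maternal food level on embryo size at 96 hours. I would expect somewhat larger embryos at 3.1 mg/mL.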